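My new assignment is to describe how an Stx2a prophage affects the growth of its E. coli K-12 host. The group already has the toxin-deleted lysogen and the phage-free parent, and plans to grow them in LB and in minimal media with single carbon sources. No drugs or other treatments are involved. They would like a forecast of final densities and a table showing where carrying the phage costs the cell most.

A final OD records what grew minus what lysed, and a lysogen can lyse substantially with no inducer added. If I forecast yield from doubling time, I could be severalfold too high.

So I first need the phage's identity. With the O104:H4 outbreak phage or a close relative, I'd expect normal exponential growth in LB, a peak near entry into stationary phase, and a slide to around 10-30% of the parent's final OD. I wouldn't predict that for 933W, whose uninduced lysogens may give no plaques at all.

This forecast rests on little evidence, and the trigger is unknown. A toxin deletion probably leaves the behavior intact, but that is untested, and a recA defect or different aeration could change things. I'll measure uninduced phage release beside a pilot curve, taking timing and depth from the curve because a titer can't tell me whether OD drops.

For the main runs I want all 24 hours. My table will list doubling time, peak OD, final OD and the fraction lost, 1 − final/peak. If LB carryover gives two growth phases in minimal medium, I'll fit the later one.

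Then comes qPCR for one phage gene and one chromosomal reference, on both the exponential starter and the final whole culture. I need this for every medium, because induction can be strong in LB and absent on glucose. Each sample gives ΔCt = Ct(phage) − Ct(reference). Subtracting the starter's value from the final value gives ΔΔCt, and the fold increase is 2^(−ΔΔCt).

I'll read the two measurements side by side. Lost OD plus many more phage copies suggests induction. Minimal-medium defects that don't follow the copy increases suggest a separate metabolic burden.

Finally, I'll confirm by colony PCR that survivors still carry the prophage, and plate for viable counts across any decline to see whether cells are dying.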